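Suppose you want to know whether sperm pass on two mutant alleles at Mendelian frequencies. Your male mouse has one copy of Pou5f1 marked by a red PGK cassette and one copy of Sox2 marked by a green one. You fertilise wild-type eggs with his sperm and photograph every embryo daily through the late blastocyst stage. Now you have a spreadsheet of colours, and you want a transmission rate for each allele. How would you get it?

Estimate each rate from images taken after that allele's host gene has switched on strongly in the embryo. For Pou5f1, the reporter can appear around eight cells, so try the morula images. For Sox2, it can remain weak until the blastocyst, so use about day 4.5.

Why bother, when both cassettes use PGK? Because even this supposedly constitutive promoter can follow local timing. What you count is p = t × d, transmission multiplied by the proportion of carriers you can see. Count green morulae, when d is near zero, and perfectly normal inheritance looks like a dramatic failure to transmit Sox2.

The same error removes your double positives. These genes are unlinked, so you multiply the two visible fractions. One half times zero gives none in morulae, while one half times one half gives a quarter later.

Now, host timing is only a starting prediction, supported qualitatively at two loci. Genotype individually imaged embryos, including dark ones, to measure d. Then calculate t = p/d at a stage where d approaches one, and only then test against one half.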